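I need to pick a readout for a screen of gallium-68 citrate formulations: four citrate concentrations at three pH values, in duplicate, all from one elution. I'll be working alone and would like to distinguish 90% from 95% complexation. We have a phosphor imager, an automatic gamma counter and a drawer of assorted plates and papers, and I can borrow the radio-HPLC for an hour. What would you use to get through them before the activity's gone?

I'd run iTLC strips in parallel and expose all 24 together on the phosphor imager. You should finish about an hour after mixing, and you'll see any streaking. An hour of HPLC would cover only a few samples, and gallium citrate can dissociate on the column.

Look for iTLC-SG in the drawer and start with methanol and glacial acetic acid at 9:1, in which the citrate complex should migrate while uncomplexed gallium stays low. Avoid citrate or EDTA mobile phases, which complex gallium during the run and flatter poor formulations. Use an earlier elution to check separation with a known good preparation and citrate-free controls at your three pH values, trying Whatman paper in acetone and glacial acetic acid at 3:1 alongside as a fallback. On paper in aqueous acetate, some free gallium can run with the complex and inflate the result. That may not happen in every lab, so check that plain eluate leaves nothing in the product region of whichever system you choose.

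Before eluting, prepare the tubes and label strips about 1 by 8 cm. Check the formulations with plain HCl in place of eluate, because the acid will shift the pH most at low citrate. Start reactions 30 seconds apart in shuffled order, then spot in that order after a fixed incubation, say 15 minutes. Apply 1 to 2 µL containing roughly 5 to 20 kBq, and develop in groups of six with consistent drying times. Include the citrate-free controls again, and measure the final pH values afterwards.

Dry the strips, wrap them in film and lay them at least 2 cm apart, since gallium-68 positrons blur into neighbouring lanes. Try a two-minute exposure and repeat it shorter if any pixels saturate, as a clipped main peak understates complexation. Subtract background and calculate percentages within each lane, so no decay correction is needed. Spot one sample three times too: agreement within one or two percentage points is what you need to separate 90% from 95%.

Keep the strips. For close results or imager trouble, cut them between the peaks and use the gamma counter once they're within its linear range. Aim for at least 10,000 counts per strip and decay-correct the pieces to a common time.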